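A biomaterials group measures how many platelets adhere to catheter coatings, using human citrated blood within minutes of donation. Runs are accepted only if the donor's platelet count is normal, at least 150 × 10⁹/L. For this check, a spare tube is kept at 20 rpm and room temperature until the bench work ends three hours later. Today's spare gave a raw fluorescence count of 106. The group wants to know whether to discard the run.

A platelet bound into an aggregate is no longer counted individually, even by fluorescence. The spare tube therefore reflects both the donor and everything that happened after the draw.

1. Account for dilution. Liquid citrate reduces an undiluted count C to approximately C / 1.1.

2. Account for clumping. If a fraction L is lost, the reading is R = (C / 1.1) × (1 − L). Hence C = 1.1R / (1 − L). Omit the 1.1 if it has already been applied.

3. Match L to the additive, delay, agitation and counting mode. This choice matters most. Citrate loses around 15% over three motionless hours, but about 30% when gently rotated. Magnesium sulfate loses almost nothing standing, yet about as much as citrate when rotated. EDTA remains nearly unchanged.

4. Substitute the values. Here C ≈ 1.1 × 106 / 0.70 ≈ 167, which is probably normal. Assuming a generic 10–20% loss would give only 130–146 and reject the run. Even fresh citrate can read about a tenth below EDTA, so the circulating count could be higher.

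5. Keep the run provisionally. Record the reading alongside the approximate estimate, and confirm with a new draw analyzed at once, since donors vary widely. A smear cannot settle the matter if only clumps of five or more platelets are scored.

6. Check L locally, because the evidence covers few instruments and conditions. Using several donors, count paired rotating and stationary tubes in duplicate at baseline, at 15 minutes and at later intervals. Calculate 100 × (later − baseline) / baseline for each. Accept a holding time only when the confidence interval for the typical change fits within your allowable bias, such as ±4.5%. Use the actual time points, since a straight line from zero conceals citrate's steep early drop.

For later runs, count citrate immediately or add an EDTA tube, provided that the donor's platelets do not clump in it.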